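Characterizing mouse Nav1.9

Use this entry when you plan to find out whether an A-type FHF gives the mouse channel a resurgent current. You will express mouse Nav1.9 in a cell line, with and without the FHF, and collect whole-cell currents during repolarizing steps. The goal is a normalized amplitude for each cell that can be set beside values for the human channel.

1. Step both groups from −120 to +30 mV for 20 ms, then repolarize for 1 s to between +10 and −100 mV. Human Nav1.9 develops slow, sustained current even without FHFs, which a simple peak search can mistake for resurgence.
2. Subtract leak estimated where channels are closed, and inspect both groups for late current, since the FHF might enlarge it. If every trace returns to baseline and stays there, take the ordinary peak after the tail.
3. Otherwise, overlay normalized traces to find an early hump that controls lack. Measure from 4 ms, avoiding the tail, until before slow current develops. Divide by the peak transient at −30 mV to allow for expression differences.
4. Report current after 990 ms separately. It develops after the hump, so subtracting it understates resurgence.

Is this sure to work? No. The pattern is established for human Nav1.9 in HEK293 cells at room temperature with internal fluoride, and even there this timing can miss the peak. Step 2 detects slow current without explaining it. Whenever either group shows it, separate the components.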